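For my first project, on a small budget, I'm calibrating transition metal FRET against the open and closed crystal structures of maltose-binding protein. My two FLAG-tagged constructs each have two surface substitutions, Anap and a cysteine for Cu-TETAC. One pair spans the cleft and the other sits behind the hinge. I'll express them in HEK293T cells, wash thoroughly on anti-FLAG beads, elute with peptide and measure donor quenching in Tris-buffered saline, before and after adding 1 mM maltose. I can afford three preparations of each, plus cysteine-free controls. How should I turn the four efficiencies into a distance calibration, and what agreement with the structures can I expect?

The calibration depends on your maltose-free samples really being open. You will recover very little protein from cells that contain glycogen and its fragments, and MBP binds maltodextrins with roughly micromolar affinity. Thorough washing should remove small sugars, but rebinding on the beads or attachment to larger glucans could leave some protein closed. I cannot say how likely that is here, but it would shrink both distance changes reproducibly, and cysteine-free controls would not reveal it. Too little added maltose is not a concern, since 1 mM should saturate an unaltered binding site.

Incomplete labelling could also mislead you, because unlabelled donors make distances look too long. Micromolar Cu-TETAC should greatly exceed your protein, so I would expect quenching to plateau, although oxidised cysteines will remain unlabelled. Your controls already account for solution quenching and direct effects of maltose on Anap.

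For each state, divide fluorescence after Cu-TETAC by fluorescence before it, divide that by the matching cysteine-free ratio, and subtract the result from one to obtain E. Then calculate r = R₀(1/E − 1)^(1/6). R₀ should be around 17 Å, depending on Anap's quantum yield at each site. Compare these values with modelled distances between fluorophore and metal, since backbone distances omit the linkers. Maltose should increase quenching across the cleft and decrease it behind the hinge. Agreement within about 2–4 Å would be reasonable, with probe flexibility probably compressing the changes.

Before spending the remaining preparations, split your first cleft-spanning eluate and titrate maltose from 0.1 µM to 1 mM into one portion, after labelling. A substantial response with a midpoint near a few micromolar supports proceeding, while a weak or right-shifted response means the open reference is not yet trustworthy. If it passes, plot all four distances against the predictions with preparation-level errors, keeping R₀ fixed, because four points cannot support much fitting.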